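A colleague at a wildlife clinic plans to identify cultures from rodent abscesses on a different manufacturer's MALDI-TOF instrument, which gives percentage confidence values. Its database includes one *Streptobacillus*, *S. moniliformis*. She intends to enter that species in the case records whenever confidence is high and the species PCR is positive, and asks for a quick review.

Those two results could agree on the wrong species. Supposedly specific PCRs can amplify relatives, and one sister lineage can score as *S. moniliformis* on Bruker's DB 5627 library. Whether her platform does likewise is unsettled, and outcomes differ among labs. She should check by sequencing near-complete 16S from several confident matches beside a confirmed control, looking for at least 99.8% identity to the type strain. The records should read "*Streptobacillus* sp." until 16S and a concatenated *groEL*, *recA* and *gyrB* tree place each isolate within the species.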